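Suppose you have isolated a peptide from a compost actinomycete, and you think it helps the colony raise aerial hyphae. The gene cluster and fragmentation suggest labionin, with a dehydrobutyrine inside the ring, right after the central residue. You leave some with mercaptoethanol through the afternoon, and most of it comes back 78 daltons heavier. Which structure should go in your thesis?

Quite possibly the one you already drew. I know you want to redraw it with a free dehydroalanine, because dehydrobutyrine is slow, and this one has a quaternary carbon next door. But making labionin can switch that slow residue on. We think the ring pushes it partway toward the geometry it will have after the thiol adds. That explanation is tentative, and we don't know how widely the effect holds, so let's test your molecule.

First, settle the ring separately. Iodoacetamide should add nothing, and LC-MS of a derivatized hydrolysate should show labionin.

Next, obtain a linear version, with alanines for the ring-forming residues and the dehydrobutyrine still present. Give each peptide, at ten micromolar, ten millimolar mercaptoethanol in twenty millimolar Tris, pH eight, at thirty-five plus two, or thirty-seven, degrees. At one hour and five hours, divide adduct signal by adduct plus starting material.

If the verified ring steadily picks up one thiol while the linear chain sits there, keep your drawing. Heavy labeling can be a consequence of successful cyclization.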